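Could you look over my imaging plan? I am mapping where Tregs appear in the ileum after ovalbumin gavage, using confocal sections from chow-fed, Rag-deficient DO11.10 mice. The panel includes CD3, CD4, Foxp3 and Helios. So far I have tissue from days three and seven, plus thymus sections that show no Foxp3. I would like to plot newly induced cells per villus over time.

The natural first move is to score every Foxp3+ nucleus as new. However, these mice may already exceed wild-type Treg percentages among gut CD4+ cells, with none in thymus and few in spleen. Helios won't establish origin, since this background looks thymic by that marker, Neuropilin-1 and demethylation.

Add ovalbumin-free littermates at both times, matching intestinal segment and food, because diet influences the background. Score epithelium and lamina propria separately, per villus and per CD4+ T cell, and report differences as net gains. Other groups' experience is mixed, so image untreated ileum first.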